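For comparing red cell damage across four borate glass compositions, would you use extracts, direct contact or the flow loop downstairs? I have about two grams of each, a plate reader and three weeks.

I'd use extracts for the main comparison, with a small direct contact test alongside. Borate glasses are likely to act mainly through pH and dissolved ions, and the loop would use too much material and time.

1. In week one, sieve all four to the same size range, such as 100 to 300 µm, and pilot the assay. Reserve half a gram of each for repeats.
2. Extract 100 mg in 1 mL of saline for 24 hours at 37 °C. Spin, record the pH and prepare four twofold dilutions. Neutralize a portion to see whether alkalinity explains any damage.
3. Mix 100 µL of extract with 100 µL of 4% washed red cells in triplicate. Incubate for three hours at 37 °C, spin, and read the transferred supernatant at 540 nm against saline, 0.1% Triton X-100 and cell-free extract controls.
4. For direct contact, use 10 mg in 0.5 mL of 2% cells, also in triplicate. Read separate sets at three and 24 hours, each with its own controls, since the glasses keep dissolving and differences may only appear late.
5. Run three donors in week two, which takes about 550 mg per glass, leaving week three for repeats.

Spike some lysate into each extract and onto each powder, because high pH and adsorption can both lower the hemoglobin signal. If all four look harmless or alike at three hours, compare them on the 24-hour reading. The loop only becomes worthwhile if the winner will face flowing blood.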